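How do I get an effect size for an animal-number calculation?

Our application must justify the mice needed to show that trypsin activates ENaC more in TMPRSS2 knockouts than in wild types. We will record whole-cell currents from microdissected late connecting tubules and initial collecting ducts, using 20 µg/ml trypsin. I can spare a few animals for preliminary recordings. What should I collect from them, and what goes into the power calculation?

Best answer: Define the response carefully first, because the animal number inherits any error in it. The obvious measure, settled current divided by starting current, has two faults here. Currents that respond to trypsin usually peak within 3–5 minutes and then decline. Since knockouts respond most clearly, a late reading can shrink your genotype difference and lead you to request too many mice. These segments also gain current without trypsin, so an uncorrected ratio includes an increase that the enzyme did not cause.

1. In each genotype and segment, record several trypsin and mock exchanges for 10–15 minutes. Check when responses peak and how the mocks drift. Plan on reading at +3 minutes, but shift that for all groups if the peak is outside 3–5 minutes.

2. Protect all trypsin-free bath solutions against contamination with 2 µg/ml soybean trypsin inhibitor.

3. Remove and restore 4 µM amiloride throughout, obtaining the amiloride-sensitive current, ΔI, at every cycle.

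4. Counting minutes from the solution exchange, compute R = ΔI(+3)/ΔI(−1) for treated and mock cells alike.

5. Give each treated cell a score, A = R − mean R of its matching mocks. This assumes that drift contributes the same amount to both.

6. Graph the two time courses together. Clear activation is much more rapid than drift. Wild-type current rises only around 40% and may be hard to distinguish from the mocks, so don't budget on a large effect there.

7. Average A within each mouse. Use the genotype difference in those averages and their standard deviation to guide the power calculation, allowing also for the uncertainty in each mock mean. Cells from one mouse do not count as separate animals.

Base the application on that early, corrected score, and request enough mice to supply both treated and mock recordings in each genotype.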